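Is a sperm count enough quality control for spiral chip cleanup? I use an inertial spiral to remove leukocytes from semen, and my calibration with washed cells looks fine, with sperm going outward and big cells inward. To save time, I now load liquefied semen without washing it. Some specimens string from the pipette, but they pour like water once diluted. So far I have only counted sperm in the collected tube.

The stringing at the pipette is the warning sign. With such specimens, most leukocyte-sized particles can exit alongside the sperm on the first pass, even after 50-fold dilution. Sperm stay in their usual position, so your counts would look normal.

The likely, though unproven, reason is that leftover gel gathers along the inner wall and displaces large particles. How easily the mixture pours would not reveal this. Recirculation seems to break up and remove the gel, so **the first one or two passes mostly condition the sample, and the later ones clean it.**

1. Measure the dripping thread after liquefaction. Up to 2 cm is low viscosity, 2-4 cm is intermediate, and over 4 cm is high. Expect trouble in both upper grades. Low-viscosity or washed samples should separate straight away.
2. Dilute about 50-fold. For test runs, include fluorescent 10-µm beads to mimic leukocytes and 6-µm beads to track sperm.
3. Check your volume. Each pass roughly halves it, so 50 mL ends near 3 mL after four, and that must exceed your dead volume. Parallel chips add dead volume and may cost you a pass.
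4. Use your washed-cell flow rate for an initial four passes, always reloading the outer output and discarding the inner.
5. Count beads and sperm every time, and image the channel to confirm that the large beads move back inward.
6. Stop at your purity target. If focusing never returns, dilute more or prewash.

Overall carryover is c1 × c2 × … × cn, where each c is the fraction of incoming large beads kept in that pass. Measure each one, because c should fall sharply after conditioning.

This rests on one channel design, few donors, and surrogate beads, so check it with real leukocytes on your chip. It does not select motile or viable sperm.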